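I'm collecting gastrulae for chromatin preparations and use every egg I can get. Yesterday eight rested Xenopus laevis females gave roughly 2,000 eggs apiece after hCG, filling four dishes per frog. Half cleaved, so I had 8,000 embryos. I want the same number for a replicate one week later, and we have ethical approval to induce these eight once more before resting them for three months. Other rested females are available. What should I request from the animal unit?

Request the same eight plus at least three rested females, and keep four dishes per frog. Your original animals should each lay around 2,000 eggs again, since ovulating once does not measurably deplete the following clutch. What you should allow for is poorer cleavage.

Use 0.65 times yesterday's proportion: 0.65 × 0.50 = 0.325. The eight would then provide 16,000 × 0.325 = 5,200 embryos, leaving you 2,800 short even though their dishes look just as full. You have no spare eggs, so extra dishes alone cannot close that gap. Rested females performing like yesterday's would contribute about 1,000 embryos each, hence three more. A fourth would be sensible insurance, as individual frogs are very variable.

Label dishes by mother and count cleaving eggs early. Use one sperm preparation throughout, so that the newcomers show whether a poor result reflects re-induction or simply the day.

I am more confident about the egg numbers than about the decline, which may prove milder. Once you have several paired weeks, plan with your own second-to-first ratio of mean cleavage.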